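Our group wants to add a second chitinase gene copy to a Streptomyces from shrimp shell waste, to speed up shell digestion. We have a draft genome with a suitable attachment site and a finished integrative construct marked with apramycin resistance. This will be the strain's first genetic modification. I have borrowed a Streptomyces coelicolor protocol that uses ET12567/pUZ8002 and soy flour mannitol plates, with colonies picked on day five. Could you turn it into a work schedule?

Put casein starch plates into the very first mating, beside your soy flour mannitol (SFM). With an unfamiliar strain, the medium can make the difference between plenty of colonies and none, and you could lose weeks adjusting other settings on SFM alone. How widely this holds is uncertain, so the paired plates are your test.

**A week ahead.** Streak SFM, ISP4 and casein starch agar at 30, 35 and 40 °C. One liter of the last needs 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, adjusted to pH 7. Harvest whichever culture sporulates best on day seven. Meanwhile, check antibiotic sensitivities and move your construct into S17-1 too. S. coelicolor restricts methylated DNA, but your strain may not, and this methylating donor could raise the yield tenfold or more.

**Mating day.** Supplement both mating agars with 10 mM MgCl₂, including ISP4 as well if it sporulated better. Heat the spores for ten minutes at 50 °C and pregerminate in broth for two hours at 37 °C. For every donor and agar, plate 10⁷ and 10⁸ spores separately with 10⁷–10⁸ washed donor cells. Run plasmid-free donor controls on each agar. Incubate at 30 °C.

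**After 14–20 hours.** Overlay with nalidixic acid and apramycin, for example at 50 µg/mL each, calculated over the entire plate volume.

**Through day ten at least.** Save latecomers and wet-looking colonies without spores. Added magnesium or calcium can reversibly cause that appearance, so restreak on selective plates lacking both. Controls should have no resistant colonies.

**Afterward.** Calculate frequency as exconjugants divided by recipient colony-forming units, but favor the condition giving the most colonies, since you only need the strain. Before assaying chitinase, verify both junctions and disappearance of the unoccupied attachment site by PCR. If yields are poor, repeat using young homogenized mycelium, no heating and 60 mM CaCl₂.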